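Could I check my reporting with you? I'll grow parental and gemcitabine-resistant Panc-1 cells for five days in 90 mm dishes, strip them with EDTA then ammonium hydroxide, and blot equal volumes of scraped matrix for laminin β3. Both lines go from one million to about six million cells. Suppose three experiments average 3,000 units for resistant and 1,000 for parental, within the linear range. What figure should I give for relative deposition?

I'm imagining that the obvious ratio, 3,000 divided by 1,000, turned out to be wrong, and asking where the error could have entered despite a linear blot.

My first suspect would be loading by volume, since more cells could leave more matrix without each depositing more. But both lines start at one million and finish near six million, on the same area over the same time. Their growth curves could differ in between, so I'll put a rough limit on that. Steady exponential growth gives about 14 million cell-days, while even jumping immediately to six million gives only 30 million. Realistic differences would be much smaller and could not plausibly explain threefold. Equal volumes are appropriate, provided each dish is collected into the same volume. Loading equal matrix protein could actually hide a real increase in deposition.

My other suspect would be stripping and recovery, which the blot cannot check. Residual cells could contribute intracellular laminin β3, or one matrix could wash away more readily. However, EDTA followed by ammonium hydroxide removes cells effectively while leaving deposited matrix behind. To create the whole difference, the parental dishes would have to lose about two-thirds of their laminin relative to the resistant ones, or cell remnants would have to supply most of the resistant signal, repeatedly. With related lines processed identically, I think that is unlikely, and a look at the stripped dishes would reveal gross failure.

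I would report about threefold as much deposited laminin β3 in resistant cultures as in parental cultures over five days, with the spread of the three experimental ratios. That figure is per dish and, given the matched growth, approximately per cell too, so it needs no further cell-number correction. It describes net accumulation in the matrix, which reflects secretion, retention and turnover together.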